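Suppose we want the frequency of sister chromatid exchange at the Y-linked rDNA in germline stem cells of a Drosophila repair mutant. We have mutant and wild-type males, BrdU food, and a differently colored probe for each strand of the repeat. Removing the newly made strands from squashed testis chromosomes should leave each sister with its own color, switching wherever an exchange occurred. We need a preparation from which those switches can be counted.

Start with what makes a spot. A probe binds single-stranded DNA, which exonuclease III exposes by digesting the opposite strand from a break. Color therefore identifies a sister only if breaks are essentially confined to the BrdU strand.

It follows that fixation must spare the parental strand. The customary 45% acetic acid squash fixative can give BrdU-independent signal within 4–5 minutes, probably by breaking either strand. Color then lands on the wrong sister, imitating or obscuring a switch. **So use 13% acetic acid/4% formaldehyde**, made from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.

The remaining steps follow from the same requirement.

1. Only one strand per duplex should contain BrdU, so label for one S phase, feeding for 16–18 hours when cycles last about 12.
2. Stray nucleases must be restrained, so add 1 mM EDTA to solutions, except the exonuclease reaction and its preceding rinse.
3. Chromosomes must spread with little damage, so swell in 0.5% sodium citrate for 5–10 minutes and fix in the 13% mixture for 4–5. Squash, freeze in liquid nitrogen, remove the coverslip, dehydrate in ethanol and dry.
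4. RNA could bind probe, so rehydrate and apply RNase A for 15 minutes at 37°C. Postfix in 4% formaldehyde/PBS, dehydrate and dry.
5. The labeled strand needs nicks, so stain with 0.5 µg/mL Hoechst 33258 for 15 minutes and deliver 5,400 J/m² at 365 nm.
6. Remove that strand with 3 U/µL exonuclease III for 15 minutes at 37°C. Wash, incubate in 50% formamide/2× SSC for 10 minutes at room temperature, and dehydrate in cold ethanol.
7. Heat would expose both strands, so denature only the probes, chill them, and hybridize for 16 hours at 37°C.

This reasoning predicts opposite colors on unexchanged sisters and essentially nothing without BrdU. Verify both, since 13% is a working value from experience. If fully processed unlabeled testes give signal, reduce the acid until they are blank and spreads remain readable.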